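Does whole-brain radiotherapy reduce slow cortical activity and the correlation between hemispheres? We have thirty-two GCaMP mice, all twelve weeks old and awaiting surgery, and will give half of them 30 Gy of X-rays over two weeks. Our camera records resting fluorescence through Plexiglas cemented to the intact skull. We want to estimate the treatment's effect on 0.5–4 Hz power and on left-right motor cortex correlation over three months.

Start with the light reaching the camera. If the window has transmission a and contributes background B, resting brightness is aF₀ + B and activity adds aΔF. Therefore:

Measured ΔF/F = aΔF/(aF₀ + B) = k × ΔF/F₀, where k = aF₀/(aF₀ + B).

With no background, attenuation cancels. Otherwise k is below one, and measured signal power is k² times true power. Blur reduces local amplitudes further, and poorer signal-to-noise pulls correlations toward zero.

A before-and-after comparison thus gives:

Measured power ratio = true power ratio × (k after/k before)².

An X-ray course can degrade a cemented Plexiglas window, so the last factor need not be one. If k fell by a tenth, about a fifth of the power would vanish with no neural change. Dividing by the sham ratio removes ordinary aging but leaves this damage, since sham windows are never irradiated. To make k independent of treatment, the window must be absent during irradiation.

1. Randomize the mice to radiation or sham anesthesia. The sham cohort replaces the pretreatment baseline.
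2. Give 3 Gy on each of ten weekdays before any implant, and call the last day 0.
3. Implant both groups around days 7–14, when scalp and weight permit. This interval is practical but unvalidated.
4. Allow recovery, then acclimate the mice to head fixation for a week.
5. Image both groups around days 28, 56, and 84, so that animal and window ages match.
6. At each session, check raw fluorescence, reflectance, and vessel sharpness at fixed settings.
7. Correct for hemoglobin absorption, then compare spectra and correlations between groups. Because k scales all frequencies equally, uniform loss suggests optics, while selective loss above the noise floor favors biology.

Evidence for the damage is preliminary, and it may not apply to glass or lower doses. You can test it by tracking the measures in step 6 in living mice with irradiated and sham windows.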